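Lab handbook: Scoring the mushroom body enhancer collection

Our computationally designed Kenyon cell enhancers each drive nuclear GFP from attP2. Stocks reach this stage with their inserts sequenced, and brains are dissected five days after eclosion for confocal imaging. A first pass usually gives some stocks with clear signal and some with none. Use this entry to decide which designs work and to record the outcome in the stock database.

Never score a stock inactive until you have seen its Kenyon cells. If they are lost or altered, a functional enhancer can appear silent. Sequencing, a common insertion site and positive stocks in the same batch do not test for this.

1. Stain about ten age-matched brains per stock with mouse anti-Dachshund and rabbit anti-GFP, using spectrally distinct secondaries. Dachshund reveals the cells regardless of transgene expression. Include a positive stock to define normal brightness and cluster size.

2. Find the cell body clusters around the calyces, image their entire depth and score both channels per brain. Position matters because other neurons also express Dachshund.

3. Assign a category. Use "active" for GFP in Dachshund-positive Kenyon cells, and "inactive at this age" for normal Dachshund without detectable GFP. Use "inconclusive" when both are absent, because the enhancer may have had no suitable cells in which to act.

4. Investigate inconclusive stocks. Dachshund elsewhere in the brain suggests the stain worked, whereas a wholly unlabelled brain calls for restaining. Consider another marker, a nuclear dye, mushroom body morphology and an independent transformant, because marker loss alone establishes neither death nor its cause.

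5. Tally each category separately and calculate success as active stocks divided by all tested stocks. Leaving out inconclusive ones inflates the rate, and merging them with inactive ones can bury a harmful phenotype.

6. Record brain counts with the matching phrase, so that readers know what was checked. Choose "No GFP in the region; Kenyon cell presence unchecked," "No GFP in Dachshund-positive Kenyon cells," or "Neither GFP nor Dachshund in the region; possible cell loss; activity undetermined."

Omit the co-stain only if the assay already confirms the cells' presence and identity, as an independent genetic label can.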